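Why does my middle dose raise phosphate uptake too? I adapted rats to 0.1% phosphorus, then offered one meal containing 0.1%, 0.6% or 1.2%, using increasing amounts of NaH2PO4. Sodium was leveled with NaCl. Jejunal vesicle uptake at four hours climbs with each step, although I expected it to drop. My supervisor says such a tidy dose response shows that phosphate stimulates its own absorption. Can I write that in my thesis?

You cannot say that yet, because your phosphate series is also an acid series. Each extra mole of NaH2PO4 yields about 0.8 mole of protons at blood pH, and leveling sodium leaves that gradient intact. Either variable could give a tidy trend.

Rebuild the doses at pH 7.2. Per kilogram, try 18.9 g K2HPO4 with 8.1 g NaH2PO4 for 0.6%, and 41.3 g with 17.7 g for 1.2%. Test every food, the 0.1% one included, as a slurry made the same way, and adjust until the pH is uniform. Even out potassium as well as sodium, and look at blood bicarbonate and urine pH for leftover acid differences.

Run the old and new series together on one timetable. Work out the phosphorus each rat actually ate, since the low group may eat considerably more food. A climb in both series supports your supervisor, but a climb only in the old one points to the recipe.

Don't assume acid is the culprit either. Support comes from small, separate experiments, and not all labs agree. For now, write that NaH2PO4-supplemented meals increased vesicle uptake.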